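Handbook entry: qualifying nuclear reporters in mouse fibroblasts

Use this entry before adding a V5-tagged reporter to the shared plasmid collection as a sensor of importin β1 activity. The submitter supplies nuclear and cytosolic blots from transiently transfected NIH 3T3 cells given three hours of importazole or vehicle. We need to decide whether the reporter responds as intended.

Band strength depends on quantity as well as location, and importazole can lower reporter quantity, weakening both fractions.

1. Treat a non-nuclear V5 construct with the same promoter in parallel, because its cytosolic loss estimates the general drop.
2. Divide drug by vehicle for each loading-normalized band, so losses are comparable.
3. Approve reporters only when nuclear loss repeatedly exceeds their cytosolic loss and the general drop, because equal losses suggest depletion alone.
4. Blot both constructs' unfractionated lysates, because the drop, seen in HeLa, may be absent here or differ between proteins.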